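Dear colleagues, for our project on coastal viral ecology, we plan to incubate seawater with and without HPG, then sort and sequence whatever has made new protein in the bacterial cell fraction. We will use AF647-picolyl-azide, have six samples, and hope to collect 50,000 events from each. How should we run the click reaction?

Sorting on a clicked dye requires each object to outshine the instrument's noise, so we first ask how much label one object can carry. Where that is very little, modest labeling can hide true positives. Free virions are in that position, which is why we start them with six hours under argon in dilute dye.

Your targets, however, are whole bacteria. An active cell contains far more protein than a virion, and cells usually label adequately in half an hour. Use the ordinary cell protocol, with fresh copper, THPTA, ascorbate, aminoguanidine and dye, for 30 minutes in the dark. Wash, counterstain and bring the samples over, and we will gate against your no-HPG control as usual.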